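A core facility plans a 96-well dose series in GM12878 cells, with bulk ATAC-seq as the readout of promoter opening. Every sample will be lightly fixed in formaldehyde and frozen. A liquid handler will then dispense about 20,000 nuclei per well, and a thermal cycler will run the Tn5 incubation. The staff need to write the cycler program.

**What does copying the usual 37 °C program cost?**
It costs promoter signal. These fixed cells show about 1.5-fold higher transcription start site enrichment when tagmented at 55 °C. Native nuclei show a decrease, so their program stays at 37 °C.

**What happens to the other quality measures?**
The mitochondrial fraction climbs, while the fraction of reads in peaks hardly changes. Staff need all three measures to see both benefit and cost.

**What should the cycler run?**
Plate format leaves the chemistry unchanged, so it should hold every well at 55 °C for 30 minutes before crosslink reversal.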